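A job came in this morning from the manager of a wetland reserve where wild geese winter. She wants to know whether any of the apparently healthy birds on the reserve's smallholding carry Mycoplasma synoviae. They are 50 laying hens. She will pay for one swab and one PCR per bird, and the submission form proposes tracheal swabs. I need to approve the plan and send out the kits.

With only one swab each, I want to be sure of the site. Airway sampling misleads when the aim is to find carriers among healthy wild geese, because their mycoplasmas live mainly in the cloaca and reproductive tract. If she were asking about the wintering flocks, I would send cloacal kits.

These birds are chickens, though, and the target is M. synoviae, which colonises their upper airways even when they show no signs. Having geese nearby does not alter that. The trachea is the right place, and switching to the cloaca would probably lose most of the positives.

I will approve the form as written. The vet should pass a fine sterile synthetic swab gently through the open glottis, turn it against the tracheal lining, and put it into PCR-compatible medium. Samples should come back chilled, and I will freeze any that we cannot extract that day. We will run our usual M. synoviae PCR with positive, negative and internal controls, and I will report the number of positive hens over the number tested, stating the swab site.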